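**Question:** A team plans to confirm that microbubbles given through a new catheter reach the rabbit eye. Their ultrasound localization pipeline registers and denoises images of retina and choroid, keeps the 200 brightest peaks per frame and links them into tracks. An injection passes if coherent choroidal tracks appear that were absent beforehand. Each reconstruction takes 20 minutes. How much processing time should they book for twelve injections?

**Model answer:** Eye movement is the obvious concern, but the frames are registered before tracking. A subtler issue is the fixed quota, since a rule that favours strong signals concentrates its losses among weak ones. Such a cap can erase the faint retinal layer, probably because choroidal bubbles, clutter and noise take the available places. It could distort any conclusion about retinal density.

That loss may occur here, but it matters only if the answer depends on dim bubbles. The team is scoring arrival in the choroid, the bright bed that survives capping. Restoring every retinal vessel would change no pass or fail, so no additional reconstructions are needed.

Each injection requires one reconstruction before and one after, using the existing pipeline. Twenty-four reconstructions at 20 minutes each come to eight hours.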